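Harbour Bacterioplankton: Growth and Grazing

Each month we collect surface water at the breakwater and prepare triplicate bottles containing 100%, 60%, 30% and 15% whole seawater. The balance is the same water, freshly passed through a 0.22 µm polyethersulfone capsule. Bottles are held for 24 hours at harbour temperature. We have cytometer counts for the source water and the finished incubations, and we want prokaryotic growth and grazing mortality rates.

Most people first multiply source abundance by the whole-water fraction to get starting counts. This inflates both rates, because the diluent carries about a tenth of the original prokaryotes.

1. Estimate N₀ = N × [D + (1 − D) × f], with source abundance N, whole-water fraction D and passage f = 0.12 (range 0.09-0.15). Our 15% bottles then start near 25%, and ignoring this adds about 0.5 per day to their apparent growth.
2. Measure f for every batch as filtrate count divided by source count. The default has limited support, and other membranes differ.
3. Include dim events, since passing cells are unusually small. Never subtract filtrate as a blank, because these are real cells.
4. Count every bottle at time zero and calculate ln(Nₜ/N₀)/t from those counts, which already include carryover. For past runs, use step 1.
5. Regress these rates on D, which still represents grazer abundance. The intercept gives growth, and the negative of the slope gives grazing.
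6. Incubate filtrate alone, because its cells can grow and differ taxonomically from those retained, with more Pelagibacterales, for example.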